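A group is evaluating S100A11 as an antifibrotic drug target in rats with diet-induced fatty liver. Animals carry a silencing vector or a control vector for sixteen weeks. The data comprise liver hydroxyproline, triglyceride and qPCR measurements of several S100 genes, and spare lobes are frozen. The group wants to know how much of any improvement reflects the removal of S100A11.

Start with how protein abundance arises. For transcript level m, translation rate k and removal rate d,

dP/dt = km − dP, so at steady state P = km/d.

Writing R for each treated-to-control ratio gives

R(P) = R(m) × R(k)/R(d).

qPCR supplies only R(m). A protein can therefore fall while its transcript holds steady, and brief cultures need not reproduce the rates in chronically treated tissue. S100A10 can behave this way during S100A11 knockdown in mouse liver. The mechanism is unknown and support is limited, so test it in rats without assuming it.

Measure R(P) and R(m) for both genes in the same livers, using paralog-specific antibodies. For S100A10, low R(P) with R(m) near one suggests post-transcriptional loss. If both are low, suspect cross-targeting or transcriptional regulation.

If S100A10 falls, then

observed change = S100A11 contribution + S100A10 contribution + interaction.

In mice, the S100A10 term lowers fibrosis and raises tumor numbers in fatty liver. Laboratories disagree on its sign for fat, so determine that with a matched S100A10-only knockdown. Subtraction leaves the interaction behind, so isolating S100A11 requires restoring S100A10.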